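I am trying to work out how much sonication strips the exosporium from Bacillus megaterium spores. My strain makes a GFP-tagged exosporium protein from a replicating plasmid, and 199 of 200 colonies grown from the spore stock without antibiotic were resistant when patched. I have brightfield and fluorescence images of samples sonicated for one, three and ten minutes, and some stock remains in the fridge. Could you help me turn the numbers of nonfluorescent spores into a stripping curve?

The usual calculation takes the starting stock as fully labeled and counts every dark spore as stripped, which can badly overstate the damage. Plasmid-borne fusions can leave many spores dark despite more than 99% marker retention, because resistance says nothing about whether the protein was made and assembled.

Measure the baseline first. Pick about 300 untreated spores in brightfield, score their fluorescence against an untagged strain, and calculate p0 = fluorescent spores / spores scored. Score each sonicated sample identically to obtain pt. The fraction of initially labeled spores that lost their signal is 1 − pt/p0, provided that total spore recovery is unchanged and labeled and dark spores are equally recovered.

For the final curve, integrate one copy of the fusion at the amylase locus under its native promoter and ribosome binding site. Expect dimmer spores, with roughly nine in ten or more labeled. That expectation rests on limited exosporium work, so measure p0 for every independent batch. Confirm by electron microscopy that signal loss reflects exosporium removal.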